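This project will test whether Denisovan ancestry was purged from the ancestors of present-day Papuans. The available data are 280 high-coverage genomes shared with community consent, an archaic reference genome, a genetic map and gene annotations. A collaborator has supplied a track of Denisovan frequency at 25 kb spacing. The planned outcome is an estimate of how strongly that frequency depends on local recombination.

Correlating the supplied track directly with recombination could give the wrong sign. Purging makes the relationship positive, but easier detection of long tracts in low-recombination regions pulls it negative, regardless of sample size.

**Maps.** We will use three callers, each summarized by mean posteriors and by several thresholds. All maps and log recombination rates will share one evenly spaced grid.

**Decomposition.** Each chromosome will undergo a maximal overlap Haar wavelet transform. For every scale, we will calculate variance (the mean squared coefficient) and coefficient correlations ρ, weighting eligible chromosomes by length and jackknifing over them.

**Resolution.** Agreement between maps will be assessed first. It may be weak below a megabase and good only beyond several, but no universal cutoff exists, so we will measure our own.

**Test.** We will then report ρ with recombination and each scale's contribution, ρ√(pq), where p and q are its variance shares.

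**Decision rule.** Claims of selection must hold across callers and thresholds and after accounting for gene density. Negative fine-scale values will be flagged as possible artifacts even when callers concur.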